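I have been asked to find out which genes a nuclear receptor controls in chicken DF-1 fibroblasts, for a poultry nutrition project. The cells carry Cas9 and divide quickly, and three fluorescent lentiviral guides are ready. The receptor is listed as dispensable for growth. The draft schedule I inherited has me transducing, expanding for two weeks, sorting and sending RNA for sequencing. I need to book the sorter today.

Two weeks could cost me the answer. In dividing pools, a response at days 3–5 can be gone by day 7, even after sorting and for dispensable genes. Functional cells may take over, or knockouts may compensate. I'll book day 4 provisionally; an essential gene would get day 2. Findings elsewhere are mixed, and chicken cells may differ, so I'll pilot days 2, 3, 4, 5 and 7 with matched controls, measuring frameshifts each time. I'll use the earliest day when the guides agree on a signature. A blank fortnight sample would settle nothing.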